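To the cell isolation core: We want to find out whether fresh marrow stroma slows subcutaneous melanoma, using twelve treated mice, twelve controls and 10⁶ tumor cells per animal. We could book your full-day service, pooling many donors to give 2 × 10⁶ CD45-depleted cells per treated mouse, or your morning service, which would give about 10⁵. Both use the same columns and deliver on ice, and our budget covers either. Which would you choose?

Thank you for the details. The bigger order looks like the more decisive test, but only on the assumption that effect grows with quantity. Some responses occupy a window, and overshooting it looks exactly like having an inactive preparation.

The full-day service would put you at two stromal cells per tumor cell. You could use twenty times as much marrow and come away believing that it does nothing.

We would book the morning service. One stromal cell per ten tumor cells can give clear suppression, whereas the effect can shrink at equal numbers and disappear at your higher dose. No explanation has been established. Keep the tumor inoculum at 10⁶, add 10⁵ stromal cells, and weigh at about two weeks. Because experience elsewhere is mixed, treat this as a starting dose to be verified. In a second run, repeat it beside ratios of 0, 1 and 2, with about twelve mice each, to check whether the decline occurs in your hands.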